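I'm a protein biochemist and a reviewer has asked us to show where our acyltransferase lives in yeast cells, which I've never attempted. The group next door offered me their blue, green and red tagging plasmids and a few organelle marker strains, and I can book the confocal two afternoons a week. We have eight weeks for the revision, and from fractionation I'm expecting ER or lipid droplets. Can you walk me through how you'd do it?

I'd tag the enzyme with green at its native locus and image it live against red markers, ideally Sec63 for ER and Erg6 for droplets. Skip blue, which is dim against yeast autofluorescence and, if it's mTagBFP2, can add a false plasma membrane ring that you could mistake for peripheral ER. Tag the C terminus unless it carries a targeting signal, such as a dilysine motif. In that case, tag the N terminus, keeping the native promoter.

In weeks one to three, amplify the cassette with 40 to 50 bases of homology and transform the marker strains and an unmarked parent using lithium acetate, checking first that the selections are compatible. Confirm both junctions by PCR in three clones, blot for full-length fusion, and run your activity assay. Meanwhile, practise imaging the markers.

In weeks four to six, image log-phase and stationary cultures in synthetic complete medium, since these enzymes can move as droplets grow. Use concanavalin A-coated glass, a 1.4 NA oil objective, sequential channels and 0.3 µm steps. Include untagged and single-colour controls.

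ER appears as a nuclear ring plus a broken peripheral line, and droplets as dots or small rings. You may see both. Score about 100 cells in each of three cultures, leaving two weeks for repeats and writing.

If the signal is faint, try a moderately stronger promoter and disclose it. If your droplet marker is unsuitable, stain with blue monodansylpentane.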